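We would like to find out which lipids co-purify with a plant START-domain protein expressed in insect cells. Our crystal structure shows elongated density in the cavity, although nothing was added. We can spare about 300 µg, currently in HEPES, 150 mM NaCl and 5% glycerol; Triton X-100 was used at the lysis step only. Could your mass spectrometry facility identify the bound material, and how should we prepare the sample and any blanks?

Yes, this is usually feasible, and 300 µg should be ample. For a 25 to 30 kDa domain, that is 10 to 12 nmol, or a few micrograms of lipid at full occupancy. We would start with solvent extraction and high-resolution LC-MS/MS in both polarities. Sterols ionize poorly by electrospray, so we would reserve some extract for GC-MS after silylation, or for APCI.

The main complication is Triton, which can persist through purification, suppresses lipid signals and could itself be your density. Unless the protein has already had detergent-free gel filtration, run it into 200 mM ammonium acetate at about pH 7, checking solubility on a small aliquot first. If it precipitates, keep your present buffer, which is fine for extraction. Allow for losses, and aim for three 50 µg extraction aliquots plus 30 to 50 µg for native MS. The latter gives the ligand mass and stoichiometry, and needs about 10 µM protein in ammonium acetate without glycerol. Snap-freeze and send on dry ice, leaving the extraction to us. Avoid Parafilm and detergent-washed glassware.

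Please include about 1 mL of matching buffer that has passed through the same column and concentrator, and a little of your Triton stock, packed separately. The most useful control is an unrelated protein purified identically from the same cells, or failing that a mock purification. A small cell pellet also lets us distinguish selective enrichment from simple abundance. We would add an extraction blank.

Send the construct sequence, purification details and a picture of the difference map too. Include the crystallization and cryoprotection conditions, since PEG also gives elongated density. We would confirm the best candidates against standards, and you can then test their fit to the map.

Bear in mind that this identifies what the protein captured in insect cells. To look for its natural ligand, the next step is to incubate it with a plant lipid extract, repurify and repeat the analysis.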